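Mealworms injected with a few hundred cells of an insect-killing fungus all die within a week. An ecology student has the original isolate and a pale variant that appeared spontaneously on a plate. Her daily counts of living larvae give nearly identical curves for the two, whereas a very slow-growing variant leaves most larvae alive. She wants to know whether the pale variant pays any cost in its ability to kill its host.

The design follows from how a larva comes to survive. A well-mixed suspension delivers a Poisson number of cells with mean m. Suppose, as a simplification, that each cell independently starts a fatal infection with probability p. The surviving fraction is then S = exp(−mp).

Consider a variant with half the original p. At mp = 9, calculated survival is about 0.01% for the original and 1% for the variant, so both groups will usually look wiped out. At mp = 3, the values are about 5% and 22%. A threefold dilution has exposed the gap. A variant with a hundredth of the original p stands out at either dose, which is why the slow grower cannot validate a negative result.

This leads to the following procedure.

1. Dilute the original isolate in threefold steps until it kills 90–95% of larvae.
2. Check that survivors actually received cells. The empty fraction is exp(−m), and relative dose variation is 1/√m. Ten cells give 32% variation but almost no empty injections, whereas three cells leave 5% of larvae uninfected.
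3. Inject the strains concurrently at the chosen dose and threefold higher, using over 50 larvae per group.
4. Plate the suspensions. Because S depends on the product mp, a shortfall in m looks like a reduction in p.
5. Observe well beyond the original week, since smaller inocula kill later.
6. Compare strains by log-rank test within each dose, report death times and final survival, and repeat with independent cultures.

A difference at both doses suggests a larger cost than one at the lower dose alone. The model ignores timing and may fit this fungus poorly, so the titration must decide the doses. Once many larvae survive the original, further dilution is unlikely to help, and the conclusions apply only to injection.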